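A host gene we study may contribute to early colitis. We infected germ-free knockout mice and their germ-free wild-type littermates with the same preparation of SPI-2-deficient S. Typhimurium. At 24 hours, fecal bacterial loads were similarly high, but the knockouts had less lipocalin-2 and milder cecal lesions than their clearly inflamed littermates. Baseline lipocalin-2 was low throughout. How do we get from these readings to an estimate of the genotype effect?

Each reading reflects bacterial exposure, the resident community and the host's response. Attributing a difference to the host requires accounting for the first two.

In mice with a microbiota, the community can mislead. Streptomycin may leave commensals under which a SPI-2 mutant grows densely yet causes little early colitis, which is the reason to prefer ampicillin for resistant strains. Your animals were germ-free, so there was no community to differ between genotypes and none to deplete. They need no pretreatment. Exposure is also matched, given the shared inoculum and similar loads.

That leaves the host response, and the ordinary analysis applies. Because lipocalin-2 varies over orders of magnitude, take log10 of each mouse's concentration and calculate:

D = mean log value in knockouts − mean log value in wild types.

Then 10^D is the ratio of geometric means. Obtain a confidence interval for D, allowing for litter and cage, and transform its limits the same way. Report this alongside bacterial loads and blinded histology. An interval wholly below one supports a contribution of the gene under these conditions.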